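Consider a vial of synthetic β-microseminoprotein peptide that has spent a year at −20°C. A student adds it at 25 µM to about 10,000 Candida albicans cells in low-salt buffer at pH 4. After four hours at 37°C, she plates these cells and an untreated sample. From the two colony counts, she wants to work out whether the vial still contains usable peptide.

Reading equal counts as proof of degradation could condemn intact peptide. Write the treated count as N × s, where N is the buffer count and s is the fraction surviving peptide. Both degradation and bound calcium, the probable inhibitor after storage, push s toward one, even in calcium-free buffer.

Premixing with equimolar EDTA removes calcium, changing s to r, but introduces its own survival factor, e. Assuming independent effects, the mixture yields N × e × r colonies, while EDTA alone yields N × e. Their ratio isolates r. She should therefore run both with 25 µM EDTA and judge recoverable killing as 100 × (1 − r).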